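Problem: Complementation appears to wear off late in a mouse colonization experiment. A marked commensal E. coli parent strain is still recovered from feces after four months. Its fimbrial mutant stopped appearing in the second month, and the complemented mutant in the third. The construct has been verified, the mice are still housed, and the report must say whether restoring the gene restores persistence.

Action: Keep every mouse, including the fecal-negative ones, to a common endpoint. Collect final feces, then separately weigh, homogenize and selectively plate contents of the proximal small intestine, ileum, cecum and colon. Judge rescue from CFU/g within each segment, and report shedding duration separately.

Reason: Feces measure only shedding. Strains undetected for months can persist inside, sometimes at ten to a hundred times the fecal detection limit, and your complement may match its parent there. The evidence is limited, so let your own segment counts decide.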